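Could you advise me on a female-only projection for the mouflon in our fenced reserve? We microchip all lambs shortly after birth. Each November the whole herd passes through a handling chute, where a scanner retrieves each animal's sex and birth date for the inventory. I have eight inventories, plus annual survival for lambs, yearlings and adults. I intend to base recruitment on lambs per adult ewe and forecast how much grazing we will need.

A hurried forecast that gave yearlings double weight on top of your ratio would predict too many lambs. That weighting belongs with a denominator pooling ewes and all yearlings, which is needed when observers mistake yearlings for ewes. Your scanner supplies exact ages, so proceed as you intended. Compute R as lambs divided by adult ewes. Project next November's adult females from the surviving yearlings and adults, then multiply by half of that November's R to obtain female lambs. Animals that are yearlings at that inventory get no weight.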